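## Soluble affinity can misrank B cell receptors

Anti-insulin antibodies ranked as IgG by surface plasmon resonance (SPR) can swap places as IgM receptors on cultured mouse B cells. A clone that looks about twofold weaker by SPR can hold insulin roughly ten times longer on cells, with about four times the occupancy after low-nanomolar loading and washing. Choosing by SPR alone can discard that clone.

For a B cell model, your best bet is to rank close candidates on cells. Insulin capture in animals fits that ranking, but across different mouse models, so the approach is workable rather than proven better.

SPR and cell measurements are not like for like, because isotype, membrane setting and assay conditions all differ. The reversal's cause is unknown. Membrane expression may strengthen some clones' binding. Alternatively, cold staining, washing and multivalent detection may favor slow dissociation, while SPR may not resolve small gaps.

## Rank on cells

Express each candidate as membrane immunoglobulin and include a nonbinding control. Gate on matched receptor levels, staining with a Fab to avoid crosslinking.

Titrate singly biotinylated antigen to saturation on ice. Repeat with unlabeled antigen, detected by a noncompeting antibody after quick, identically timed washes. Estimate occupancy by dividing background-subtracted signal by its saturating value.

For retention, load labeled antigen, add excess unlabeled competitor, and fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

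Cross-check by calcium flux after loading 6 nM biotin-insulin and crosslinking with avidin, which probably reflects retention. Micromolar soluble insulin can instead favor the faster-dissociating clone, so do not rank binding by that response.

## Before moving into animals

If you need to predict capture in animals, first check that the ranking holds at 37 °C with the host's antigen. For insulin, start with 0.1 nM to 10 µM and rank near physiological, subnanomolar levels.

Capture also depends on the host strain. You can measure it by transferring 0.5–2 million GFP-marked cells into MHC-matched, sublethally irradiated (400 rads) hosts and staining for bound antigen about a week later.

## How far this holds

The reversal is known for one pair of nanomolar clones sharing the VH125 heavy chain, binding human insulin on immature B cells. Check before relying on it with other antigens, other heavy chains or mature cells, but do not assume SPR is safe there. SPR still separates micromolar from nanomolar binders in this family and suits antibodies used in solution.

By default, sort coarsely by SPR, keep clones within severalfold of the best, and choose by occupancy and retention on cells.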